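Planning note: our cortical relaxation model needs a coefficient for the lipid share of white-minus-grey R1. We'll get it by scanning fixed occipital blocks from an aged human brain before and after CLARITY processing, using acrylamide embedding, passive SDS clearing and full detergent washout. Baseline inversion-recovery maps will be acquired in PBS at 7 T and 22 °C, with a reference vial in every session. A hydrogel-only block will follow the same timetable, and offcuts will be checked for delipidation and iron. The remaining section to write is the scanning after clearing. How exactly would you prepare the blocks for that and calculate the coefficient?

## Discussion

What should clearing do? The usual expectation is that most of the white-minus-grey R1 difference disappears. The fraction lost is then called the lipid share.

Could contrast vanish for another reason? Residual SDS, scanner drift and the gel's own relaxation are covered by the washout, vial and blank. Iron loss matters in aged occipital tissue, but the offcuts should reveal it. Optical mounting medium would alter relaxation badly, and MRI has no need of it.

What remains? Cleared tissue can swell. Added water dilutes the remaining protein and iron, which lowers R1 by itself. White and grey matter need not swell equally, and a plain gel cannot mimic either. Returning to PBS may reverse much of the expansion, but I would not assume all of it. I am confident this could inflate the coefficient, though unsure by how much.

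So how would I prepare the blocks? After washout, skip refractive index matching. Equilibrate in several changes of the baseline PBS until the dimensions stop changing. Scan in that PBS, free of bubbles, at 7 T and 22 °C, with the same sequence, vial and blank. Register to baseline and measure each matched region's volume ratio, after over before. Use vessels and edges as landmarks, since the grey-white border may fade.

For each tissue, subtract the blank's R1 from the cleared R1 and multiply by that tissue's volume ratio. This assumes that excess relaxation scales with concentration, which is a reasonable approximation. Take white minus grey of these corrected values and divide by the baseline white-minus-grey R1. The coefficient is one minus that ratio.

I would use this as the approximate lipid share in fixed tissue if the offcuts show full delipidation and retained iron. If iron falls, report it only as the share removed by clearing.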